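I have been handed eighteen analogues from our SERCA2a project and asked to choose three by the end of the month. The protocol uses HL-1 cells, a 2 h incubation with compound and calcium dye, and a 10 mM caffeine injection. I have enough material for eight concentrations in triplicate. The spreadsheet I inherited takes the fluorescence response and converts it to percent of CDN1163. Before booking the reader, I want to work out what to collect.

I need to change that denominator. Caffeine keeps RyR2 open, so the peak tells me about stored calcium, while the fall mostly tells me about removal by the Na⁺/Ca²⁺ exchanger, NCX. An activator can raise the peak and still leave half-decay at a few seconds. CDN1163, however, can push it toward a minute as the dose rises. That swells the area and late signal, and may add an unknown amount to the peak. My cleanest analogue could look mediocre beside it.

First I will pilot the top CDN1163 dose, allowing two to three minutes, and set my read length from that. The slowing has only been characterized under narrow conditions, so I need to see its size with our dye. I will collect 10 s of baseline, sample at least every 2 s, and leave the caffeine in, since washout would bring SERCA back into the decay.

Then I need two numbers from every well. Amplitude is 100 × ΔF / mean vehicle ΔF on that plate, where ΔF is peak minus baseline. Something near 150% could be useful. Half-decay is the time from the peak to baseline + ΔF/2, which I will enter as a lower bound if the trace never gets there. CDN1163 stays on the plate because its rising amplitude shows that the cells respond.

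Next I will plot both numbers against concentration and flag doses exceeding twice the vehicle half-decay. That cutoff is unvalidated, so I will adjust it to my replicate scatter. Only unflagged doses count when I rank by maximal amplitude and EC₅₀. Curves without a plateau get no EC₅₀, and bell-shaped ones get their own table.

Finally, I will test my picks for thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, since reduced RyR2 leak could also fill stores. The order may change there. I will not call anything an NCX inhibitor without measuring exchange directly.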